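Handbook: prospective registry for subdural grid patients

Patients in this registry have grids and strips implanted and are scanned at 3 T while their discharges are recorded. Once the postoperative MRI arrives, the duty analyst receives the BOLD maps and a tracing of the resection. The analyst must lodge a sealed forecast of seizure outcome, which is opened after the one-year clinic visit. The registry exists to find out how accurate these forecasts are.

A quick forecast of failure for every surviving maximum would misjudge many people who recover well after removal of a lesser cluster. Contacts dim the signal for about 1.75 cm around them, so the tissue that matters may not rank first.

1. Keep positive responses at z > 3.1 and cluster P < 0.01, so that everyone counts clusters alike.

2. Take the two highest cluster peaks, z1 and z2. Require at least medium confidence, 0.0813·z1 + 0.6135·(z1 − z2) > 1, and mark high confidence when 0.025·z1 + 0.080·(z1 − z2) > 0.302. Expect to discard about half, because unscreened maps are unreliable guides.

3. Align the cavity and assign a category, since the peak alone hides important differences. Full concordance puts the maximum voxel inside. Partial concordance puts it outside but within 2 cm, with its cluster overlapping. Partial discordance spares that entire cluster but removes another. Full discordance removes no significant cluster.

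4. Forecast poor outcome only for full discordance. Enter "indeterminate" for either partial category, even if the maximum is far away, and for anything unclassifiable. This step matters most, as merging categories can turn a third or so of your warnings into false alarms. Partial discordance is not established as favourable, and full concordance offers only about even odds.

5. Before sealing, try other thresholds, because cluster boundaries move. Note whether removed secondary clusters adjoin contacts, which would fit artefact. Review all the patient's confident maps, since a second focus may remain.

6. After follow-up, apply Fisher's exact test to the two full categories against Engel I–II versus III–IV. Show the partial categories separately so that readers see how often we abstain, probably for two maps in five.

7. Repeat with pooled categories as a sensitivity check. The rule rests on little evidence and other groups report mixed results, so confirm that it works here.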